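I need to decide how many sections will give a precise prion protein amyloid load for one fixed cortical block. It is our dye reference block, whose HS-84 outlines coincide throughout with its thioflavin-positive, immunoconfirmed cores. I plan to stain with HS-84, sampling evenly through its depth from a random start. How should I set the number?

Patchy plaques are the obvious worry, but even sampling from a random start avoids favouring any patch.

All my replicates will share one detector, and repetition cannot recover a form that it fails to recognise. In F198S cerebellum, HS-84 can ignore true cores and stain probable amyloid-β around them, despite working on A117V plaques. More sections there would only sharpen a wrong estimate.

That error needs a difference between the amyloid used to validate the dye and the amyloid being measured. Mine are the same material, with matching outlines already established. I can treat this as ordinary sampling: stain an initial series with HS-84, estimate the variation in percentage core area, and add sections as needed for the precision we want.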